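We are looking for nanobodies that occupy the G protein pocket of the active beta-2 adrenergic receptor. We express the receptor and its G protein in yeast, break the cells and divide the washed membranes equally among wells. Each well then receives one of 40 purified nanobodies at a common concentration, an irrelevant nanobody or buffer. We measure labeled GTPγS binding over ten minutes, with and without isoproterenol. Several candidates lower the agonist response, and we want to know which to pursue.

Pursue the candidates that lower the response. The reason follows from how the signal arises.

Below saturation, output is roughly the number of available receptors, R, multiplied by the signaling per receptor, s. Dividing a nanobody sample by its control gives:

Output fold change ≈ (R with nanobody / R in control) × (s with nanobody / s in control).

A binder in the G protein pocket competes with G protein, which pushes the second factor below one. The first factor matters when a nanobody is coexpressed for hours in living yeast with a receptor that traffics poorly. There, a stabilizer can apparently chaperone enough extra receptor to the surface to raise output despite the competition, so selecting low signals can discard good binders.

Here, the nanobodies were added after the cells were broken, to equal portions of one membrane preparation. No receptor is being made or delivered, so the first factor is one. The expression reduces to:

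Output fold change ≈ fraction of signaling retained per receptor.

The usual inhibition analysis therefore applies.

1. Subtract nonspecific binding from every well, and check that the control signal is still rising linearly at ten minutes.
2. For each nanobody, subtract the signal without agonist from the signal with agonist.
3. Divide this response by the response with the irrelevant nanobody, which should resemble buffer. Percent inhibition is 100 × (1 − that ratio).
4. Repeat the candidates whose inhibition exceeds control variability, and titrate them to rank their potency.
5. Test an unrelated receptor to exclude general interference with the G protein or the assay.
6. Confirm preference for the active state by looking for increased agonist affinity, since inhibition alone does not establish which conformation is bound.

These membranes need no trafficking correction and no search for enhancers.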